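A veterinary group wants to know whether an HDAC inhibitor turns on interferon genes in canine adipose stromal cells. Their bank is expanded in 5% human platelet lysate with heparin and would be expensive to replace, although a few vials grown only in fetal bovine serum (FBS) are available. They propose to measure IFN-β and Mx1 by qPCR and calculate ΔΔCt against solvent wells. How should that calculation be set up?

Start with what qPCR measures.

1. For each well, ΔCt is the target Ct minus the reference gene Ct. With near-perfect amplification, relative expression is 2^(−ΔCt).

2. The usual fold induction is F = 2^(−ΔΔCt), where ΔΔCt is the treated ΔCt minus the solvent ΔCt. This assigns the solvent wells a value of one, however much interferon transcript they contain.

3. Their content can depend on the medium. In human DBTRG-05MG glioblastoma cells, 5% lysate with heparin raises IFN-α, IFN-β and MxA transcripts along with STAT1, STAT2 and IRF3 phosphorylation. I'd bet on the lysate provoking an interferon response, with a smaller side bet on heparin or the lack of serum. For dog cells, a similar rise is only a suspicion, but it is worth chasing before trusting or discarding the bank.

4. Introduce an outside calibrator, namely the cells grown only in FBS. Define the baseline as B = 2^[−(solvent ΔCt − calibrator ΔCt)]. Treated expression relative to the calibrator is then B × F. Reporting F alone throws B away.

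5. Measure B for banked cells in their lysate medium, 10% FBS, and 10% FBS with 2 U/mL heparin. Use triplicates at 24 and 48 hours, and blot phospho-STAT1 as well. Treat parallel wells with a type I interferon active on canine cells to show that they can respond. Freshly switched cells cannot be the calibrator, since they might carry activation with them.

6. Do not try to repair F arithmetically. A high B might squeeze the fold change, or the cells might be primed and overshoot.

7. If B stays high after the switch, my first shot would be two or three passages in FBS and another measurement. If that gets nowhere, expand the serum-only vials.

Keep the lysate if B is near one and interferon responses are similar in both media. Otherwise, test the inhibitor in 10% FBS without lysate or heparin, on cells whose B is near one.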